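A Purkinje cell in a mouse's cerebellum can take up a fluorescent labelling vector and stay completely dark. The label needs a second, dilute vector to switch it on, and a dilution suited to the hippocampus supplies too little here, probably because cell types differ in how readily the switch trips.

Immunologists meet something similar with an antibody that identifies one receptor variant on donated blood cells. Cultured lines engineered to carry the same variant may stain so faintly that they are misclassified, probably because they have far fewer receptors.

Each recipe was established on an easy target, and makes a harder one seem to lack the property altogether.

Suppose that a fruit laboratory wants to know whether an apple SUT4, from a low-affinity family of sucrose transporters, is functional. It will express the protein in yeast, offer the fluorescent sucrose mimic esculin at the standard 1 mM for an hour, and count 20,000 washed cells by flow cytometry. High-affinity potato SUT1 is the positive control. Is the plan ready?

SUT1 is the hippocampus or the donated blood, and the apple protein is the harder target. It may capture too little esculin to brighten a cell, and be written off. The resemblance is one of logic: the likely shortage here is bound substrate, which can be remedied by offering more.

In yeast, working potato SUT4 can stay at background with 1 mM esculin, yet show uptake with 8 mM at pH 5. Results vary among laboratories, and for apple on a cytometer this is only a suspicion. The team should compare 1, 2, 4 and 8 mM at pH 5, with empty-vector cells at each, and accept a signal once 20 mM sucrose reduces it more than glucose or sorbitol does.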